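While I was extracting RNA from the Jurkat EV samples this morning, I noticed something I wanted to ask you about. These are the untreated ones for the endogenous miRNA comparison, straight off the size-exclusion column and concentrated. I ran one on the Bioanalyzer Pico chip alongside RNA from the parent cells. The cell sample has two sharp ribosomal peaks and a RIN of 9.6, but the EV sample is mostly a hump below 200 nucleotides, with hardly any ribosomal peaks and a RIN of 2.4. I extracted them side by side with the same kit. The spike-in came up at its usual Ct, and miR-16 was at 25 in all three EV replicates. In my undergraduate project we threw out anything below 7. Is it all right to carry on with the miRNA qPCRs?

Yes, carry on. That trace is what you'd expect from good EV RNA, which is mostly short species such as miRNAs, tRNA fragments and Y RNAs, with little intact ribosomal RNA. RIN depends heavily on the 18S and 28S peaks, so it comes out low when they are absent, however well you handled the sample. Your cutoff of 7 makes sense for cell or tissue RNA, but it doesn't apply here. In fact, strong ribosomal peaks in an EV prep would make me wonder about cell debris.

Your other results are the better guide. The cell RNA at 9.6 shows that the kit and your handling were sound, the usual spike-in Ct argues against poor recovery or inhibition, and miR-16 at 25 in all three replicates shows that you have a consistent, comfortably measurable amount of miRNA. There's no need to re-extract or run another chip.

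For the qPCRs, put the same volume of RNA into each EV reverse transcription, from matched starting material such as equal particle numbers. EV RNA is usually too dilute for a NanoDrop, and Pico chip concentrations are only approximate. Include your usual no-template and no-RT controls, and treat Cts above about 35 cautiously, since replicates start to scatter there.

Use the spike-in to correct for technical variation, and normalise to the geometric mean of two or three miRNAs that are stable across your samples, with miR-16 as a reasonable candidate. I wouldn't use U6, because it is mainly nuclear and unreliable in EVs. If you're comparing EVs with the parent cells, describe differences as relative enrichment, since a reference miRNA may not make up the same share of both.

Aliquot the remaining RNA and keep it at -80 °C. When you write this up, show the trace and report the spike-in and miR-16 values as your quality checks.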